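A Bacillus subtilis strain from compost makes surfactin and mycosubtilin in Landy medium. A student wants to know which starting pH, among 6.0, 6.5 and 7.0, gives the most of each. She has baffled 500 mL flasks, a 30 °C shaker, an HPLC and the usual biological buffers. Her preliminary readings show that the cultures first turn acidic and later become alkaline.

Metabolism can move unbuffered medium by nearly three pH units, so the comparison needs a buffer. Each titer then reflects three things: pH history, the buffer's own effect and elapsed time.

Matching pKa values would put MES in the acidic flasks and MOPS in the neutral ones. The observed titer ratio would then be roughly the pH effect multiplied by the buffer effect. Since 100 mM MES can reduce mycosubtilin about sixfold, a hypothetical twofold benefit from acidity would appear as 2 × 1/6, a threefold loss. Blending could spread that suppression everywhere. It follows that she should use 100 mM MOPS alone, with an unbuffered control.

The price is drift. Capacity equals 2.303 × C × f × (1 − f), where C is concentration and f = 1/(1 + 10^(7.2 − pH)). Her three conditions get about 13, 32 and 55 mM per pH unit, so holding 6.0 would require a reactor.

Time remains. Surfactin can rise late and mycosubtilin can decline, so she should measure products, pH and biomass every 12 hours for at least 72 hours.

How widely MES inhibits is unknown. Comparing both buffers at 6.5 would test her strain.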